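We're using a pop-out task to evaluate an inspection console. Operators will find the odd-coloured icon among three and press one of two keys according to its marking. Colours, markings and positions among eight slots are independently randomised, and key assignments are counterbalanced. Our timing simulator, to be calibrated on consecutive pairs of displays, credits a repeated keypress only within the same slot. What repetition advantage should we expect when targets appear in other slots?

Faster responses with the dominant hand are the obvious worry, but your counterbalancing and random markings keep those from posing as a repetition advantage.

I'd pay more attention to using pairs to set a rule for a whole stream of work. Pairs reveal where an event has influence immediately afterwards. They leave open where it has influence a few events later, so a rule can pass its calibration and still be incomplete.

From the immediately preceding display, expect perhaps tens of milliseconds saved in the same slot and close to nothing in others. That would seem to vindicate your simulator. From two or more displays back, however, you may find some advantage in other slots too. Treat this as a tentative forecast, since the evidence is narrow and the mechanism unresolved. If it applies, the simulator will overestimate times when the key matches older responses made to other slots, and underestimate them when it differs.

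Measure this before fixing the rule. Keep every display in the log while coding lags one to eight, then fit key match, slot relation, their interaction and colour match together, allowing for differences between operators. Estimate the other-slot advantage at lag one and over a window set beforehand, say lags two to five, and test the difference. Next, compare your same-slot rule with equal transfer to all slots and with transfer that tapers over distance, using AIC and reserved blocks. Keep the same-slot restriction only if both the recent and older estimates rule out an advantage large enough to matter for the console.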